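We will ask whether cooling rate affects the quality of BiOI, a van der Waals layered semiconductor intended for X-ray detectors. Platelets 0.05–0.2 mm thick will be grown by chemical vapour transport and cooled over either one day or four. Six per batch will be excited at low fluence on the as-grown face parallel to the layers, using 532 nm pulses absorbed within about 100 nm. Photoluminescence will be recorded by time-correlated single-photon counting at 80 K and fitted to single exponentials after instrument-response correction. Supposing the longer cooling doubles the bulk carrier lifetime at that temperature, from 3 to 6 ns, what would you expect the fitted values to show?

Because the light is absorbed within about 100 nm, the first question is whether the decay reports on the surface or the interior. Carriers will spread only a few hundred nanometres across the layers during their lifetime, as a rough estimate, so the platelet's thickness offers no protection. Surface loss would add a rate to both batches and compress their difference. For carriers occupying about 200 nm, reducing the ratio from 2 to 1.5 would require a surface recombination velocity of roughly 3,000 cm/s.

That would be easy to reach on a bare, covalently bonded semiconductor. The illuminated face of BiOI, however, ends in iodine at a van der Waals gap, so forming it breaks no covalent bonds. Dangling bonds are concentrated at edges and steps, and the relatively slow transport between layers limits delivery of carriers to the face. At an illustrative 100 cm/s, the lifetimes would be about 2.96 and 5.8 ns. The excited region also spans around a hundred layers, nearly all in a bulk environment.

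Growth and handling could nevertheless alter this face. Transport vapour can condense as iodide residue during cooling, while prolonged moisture, heat or strong illumination can remove iodine. To matter, such changes would have to introduce efficient traps or competing emission across much of the spot, which is unlikely on a clean, shiny terrace at low fluence. Cryostat vacuum and 80 K are mild conditions, a trace of frost mainly scatters light, and mounting grease on the back lies far beyond the excited region.

The fitted values should therefore be close to 3 ns after one-day cooling and 6 ns after four-day cooling, perhaps slightly shorter in both cases. Both are readily resolved after instrument-response correction, and the approximately twofold difference should reflect the change in bulk lifetime at 80 K.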